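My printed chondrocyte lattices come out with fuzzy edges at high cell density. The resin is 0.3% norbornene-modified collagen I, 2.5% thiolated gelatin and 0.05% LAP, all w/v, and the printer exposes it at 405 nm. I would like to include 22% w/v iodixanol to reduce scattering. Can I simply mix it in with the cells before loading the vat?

Yes, mix it in as planned. Iodixanol causes trouble when unmodified collagen has to set by forming fibrils at 37°C, a process that even 3% can block. Your resin sets through light-driven covalent bonds between norbornene and thiol groups, so it does not depend on that process. Suppressing fibril assembly actually helps keep it workable.

Hold the other ingredients at their stated final concentrations, confirm an index near 1.37, and run your usual exposure series around 500 mJ/cm². Then print at the dose that gives the cleanest edges.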